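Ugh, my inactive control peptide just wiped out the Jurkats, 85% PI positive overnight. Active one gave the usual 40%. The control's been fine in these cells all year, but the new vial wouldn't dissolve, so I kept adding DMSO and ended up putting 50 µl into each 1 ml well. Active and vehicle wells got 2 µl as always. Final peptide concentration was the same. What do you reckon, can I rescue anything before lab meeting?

It's almost certainly the DMSO. Adding 50 µl to 1 ml gives nearly 5%, against your usual 0.2%, and that can kill Jurkats overnight. The control well is lost, but active versus vehicle still stands, provided the vehicle looked healthy. Show that, with earlier control runs labelled as separate experiments.

If you have one more night, set up the following:

- Compare 50 µl and 2 µl of DMSO alone. Similar killing at 50 µl gives you the explanation on one slide.
- Repeat the active and control peptides at 0.2% DMSO, using old control stock if any remains.
- If you only have the dilute stock, test both peptides and vehicle at a matched 0.5% DMSO. That gives only a tenth of the usual dose, so it helps only if the active peptide still works there.

Before dissolving more, check the vial's mass, salt form and certificate against the old lot, since the poor solubility needs explaining too. Try a little in fresh anhydrous DMSO with brief sonication and warming to 37°C, or in water if the peptide is highly charged. You can also freeze-dry the dilute stock to recover it, if your equipment handles DMSO.

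If it still won't dissolve, or DMSO alone doesn't reproduce the killing, suspect aggregates or a bad lot and ask the supplier for a replacement.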